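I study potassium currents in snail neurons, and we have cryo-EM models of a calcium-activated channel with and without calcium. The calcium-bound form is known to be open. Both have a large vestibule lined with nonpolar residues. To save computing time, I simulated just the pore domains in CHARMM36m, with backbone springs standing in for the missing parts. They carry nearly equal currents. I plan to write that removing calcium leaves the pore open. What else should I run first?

Please take the springs off before drawing that conclusion. A vestibule like yours can shut by losing water, but the inner helices may first need to edge together and roll their nonpolar side chains inward. Your springs forbid that, so matching currents could appear whether or not the calcium-free pore would close. Put both models through this plan.

First, minimize and let the vestibule fill for about 50 ns with backbone springs of 1000 kJ/mol/nm².

Next comes the part that matters most. Delete every protein position restraint and run for 200 ns or more with no voltage. Plot vestibule water count, Cα separations of opposite inner helices, lining side-chain orientations and hinge hydrogen bonds. Keep going until all are steady.

Then, still unrestrained, run five to ten replicas of around 1 µs in 1 M KCl at 300 mV. Set the field to voltage divided by box height. The current is net crossings times the elementary charge, divided by time.

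Inspect any contraction. It should be small, recur between replicas, leave the tetramer whole and be missing from the calcium-bound control. Watch for lipids slipping between subunits, because they can dry an open pore or collapse a closed one. If they do, put dummy atoms in the vestibule that weakly repel lipid tail carbons alone, and check that water and current match unmodified runs without intrusion. Mention the entry, as its biological role is unsettled.

Call the relaxed pore non-conducting only if water and current both drop well below the control. It need not empty. Hydration should look similar at 150 mV in 0.15 M salt.

Experience here is mostly limited to BK-type pores, so consider a matched set with only the inner helices restrained to see how much their movement matters. Present deposited and relaxed forms separately. Even a dry pore could be an intermediate on the way to closure at the filter or a bundle crossing.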